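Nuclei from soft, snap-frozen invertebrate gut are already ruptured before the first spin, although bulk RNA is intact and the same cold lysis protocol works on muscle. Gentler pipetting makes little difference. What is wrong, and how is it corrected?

The likeliest cause is overlysis. In fragile digestive tissue, freezing and thawing can release the nuclei by themselves, so detergent that suits muscle attacks bare nuclei. The gut's own digestive enzymes and luminal contents, active as soon as the tissue thaws, are the next suspect. Intact bulk RNA excludes neither problem, because extraction reagents denature enzymes immediately.

1. Omit the detergent and the lysis incubation first. Even 0.03% Tween-20 can be too much, and inhibitors won't prevent that damage. Thaw the tissue directly in cold detergent-free buffer, mince for one minute, pipette for another and filter at 40 µm, then 20 µm. Guts differ, so pilot this on spare tissue. Only if nuclei remain trapped in cells, try 0.01% NP-40 or 0.03% Tween-20 for one to three minutes.

2. Limit digestion. Crush 10 to 20 mg on dry ice and tip it, still frozen, into 2 to 5 mL of ice-cold buffer with RNase inhibitor, 1% BSA and an EDTA-free protease inhibitor cocktail. Filter and spin promptly at 500 g for five minutes to remove the enzymes.

3. Check osmotic support, particularly for a marine species. Include 250 mM sucrose and 3 to 5 mM magnesium chloride, and try raising the sucrose towards 0.5 to 0.8 M if nuclei swell. Dilute dense buffers or spin longer to recover them.

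4. Consider freezing damage if everything fails immediately. Ice crystals or an earlier thaw can wreck nuclei while sparing RNA, and the remedy is smaller pieces, frozen faster.

To distinguish these, examine DAPI-stained aliquots at one, three and ten minutes, with and without detergent. Rescue without detergent indicates overlysis, whereas progressive decay in both suggests enzymes. Confirm by adding a little detergent-free gut supernatant to good muscle nuclei, alongside a buffer-only control. If those disintegrate, the gut extract is responsible.

If gentler conditions fail, fix during thawing by dispersing the frozen powder in buffer containing 1% formaldehyde for about ten minutes, then quench and wash. This needs a fixation-compatible assay, so check before committing samples, as probe-based kits rarely cover invertebrates. For future collections, rinse out the gut contents before freezing, or isolate nuclei fresh and cryopreserve those.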